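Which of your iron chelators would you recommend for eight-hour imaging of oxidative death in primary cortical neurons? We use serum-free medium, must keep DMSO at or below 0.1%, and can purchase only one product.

I would buy deferoxamine mesylate (DFO), which is available from any major reagent supplier. It dissolves in water, so it uses none of your DMSO allowance, and it has a long record of protecting primary cortical neurons from oxidative death. It also binds ferric iron tightly in a form that resists redox cycling, and it is not fluorescent in the usual imaging channels.

Make a 10 to 50 mM stock in sterile water, preferably fresh, or keep single-use aliquots briefly at −20 °C. Pilot 10, 30 and 100 µM and use the lowest concentration that protects well. If you can test only one, use 50 µM. Its main drawback is slow cell entry, so add it two to four hours before the insult and leave it in throughout imaging. For a very fast insult, try overnight pretreatment at the lower end of that range.

Serum-free medium is not necessarily iron-free, as Neurobasal contains iron and common supplements supply transferrin, so keep the formulation constant. Standard B-27 also contains antioxidants that can suppress the death you want to see. If you use it, switch to the antioxidant-free version for the experiment.

Include DFO-only wells and untreated neurons imaged on the same schedule, because eight hours of illumination can itself cause oxidative damage. Low light and one frame every 10 to 15 minutes are a sensible start. If you have ferric chloride on the shelf, DFO premixed with an equimolar amount makes a useful specificity control and should lose its protection.

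Deferiprone would be the better single purchase if you must add the chelator at or after the insult. It enters cells faster and can also be dissolved in water, though you will typically need around 100 to 300 µM. As long as you can pretreat, go with DFO.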